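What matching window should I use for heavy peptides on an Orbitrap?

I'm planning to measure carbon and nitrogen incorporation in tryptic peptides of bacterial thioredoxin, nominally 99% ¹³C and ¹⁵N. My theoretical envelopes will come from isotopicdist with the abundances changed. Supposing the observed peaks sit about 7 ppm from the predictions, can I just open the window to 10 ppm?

Widening it lets wrong enrichment pairs fit, and edited isotopicdist can itself misplace highly labeled peptide peaks by over 5 ppm. Simulate complete labeling and compare the lightest peak with the unlabeled monoisotopic mass + 1.0033548 Da per carbon + 0.9970349 Da per nitrogen. If it's off by about 1 ppm or more, use js-emass and recheck. Fitting both enrichments at 1 ppm works on FT-ICR but is unproven on Orbitraps. Start there, confirm that your calibration reaches 1 ppm, and quote percentages once the fit recovers a known standard's enrichments.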